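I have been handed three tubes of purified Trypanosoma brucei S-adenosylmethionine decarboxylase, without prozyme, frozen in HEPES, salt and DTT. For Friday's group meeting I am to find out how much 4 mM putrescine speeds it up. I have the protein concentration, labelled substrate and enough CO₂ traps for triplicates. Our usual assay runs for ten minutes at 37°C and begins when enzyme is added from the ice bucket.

Starting from ice would probably understate the stimulation, because this enzyme seems to respond slowly even to millimolar putrescine. My ten minutes would end with activation still developing. I'll give half the enzyme 4 mM putrescine and half buffer, cap both, and leave them for two hours at 37°C, which reportedly spares basal activity. Then I'll start with warm substrate, keeping putrescine constant, and divide the blank-corrected stimulated rate by the control rate. Two hours isn't an established minimum, so I'll also try shorter and longer waits, looking for a plateau and a steady control.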